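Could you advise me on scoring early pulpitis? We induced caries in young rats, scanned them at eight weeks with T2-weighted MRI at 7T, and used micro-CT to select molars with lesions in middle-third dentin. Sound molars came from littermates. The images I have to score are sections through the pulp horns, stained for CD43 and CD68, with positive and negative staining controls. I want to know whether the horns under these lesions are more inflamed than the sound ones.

Most people would count the stained cells in each horn and compare the groups, and that is the right plan here. Horns become misleading when inflammation is judged from T2 brightness, because healthy horns in young rats are routinely bright and look much like those under moderate caries. You are scoring stained sections, where that normal MRI signal has no bearing on the count.

1. Check that your staining controls worked, then code the slides to conceal their groups.
2. Select sections at comparable levels, using micro-CT to locate the horn beneath each lesion and its counterpart in sound teeth.
3. Outline every horn by the same anatomical rule.
4. For each marker, divide the number of positive cells by the outlined area. Sample several spaced sections, since early infiltrates are sparse.
5. Average within each rat and compare the groups, treating the animal as the experimental unit.

Expect essentially no positive cells in sound horns. A consistent excess beneath the lesions can be reported as early pulp inflammation.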